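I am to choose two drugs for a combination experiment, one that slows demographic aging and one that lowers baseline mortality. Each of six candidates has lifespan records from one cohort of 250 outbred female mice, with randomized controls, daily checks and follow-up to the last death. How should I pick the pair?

Incomplete follow-up would be the usual worry, but every death is recorded.

What bothers me is that each candidate has been seen under just one set of circumstances. Precision within those says little about what survives changing them. Vesicle fusion assays can replicate nicely, then give a different signal when the two vesicle populations exchange probes, possibly through dye transfer.

My fixed circumstance is the cohort. If I choose by Gompertz P values, I'll overrate the labels, and could spend years combining two drugs that don't differ in the way I thought.

The split between slope and baseline can change sharply between cohorts while the overall benefit holds. I'll shortlist on Cox hazard ratios and survival curves, then seek an independent cohort for each finalist and fit it separately. Only effects recurring in direction and size earn a label. Failing that, I'll describe the pair simply as two drugs that extend survival.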